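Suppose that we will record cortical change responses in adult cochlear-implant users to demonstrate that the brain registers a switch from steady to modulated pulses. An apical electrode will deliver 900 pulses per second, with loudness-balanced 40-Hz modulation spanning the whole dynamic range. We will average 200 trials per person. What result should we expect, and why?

**Model answer.** The design relies on one downstream signal to reveal neural activity. Such readouts undercount when the activity can occur without meeting the signal's further requirements. In implant users this matters at partial modulation depths, where the change response usually disappears, for unknown reasons, although modulation is still encoded. Thresholds fitted across depths then become inflated or indeterminate.

Here, however, modulation spans the whole dynamic range, the condition in which the change response usually appears. No shallower depth is being judged, and registering a switch is just what this response shows.

Expect a detectable response in most participants, though not necessarily all. Proceed as planned, averaging the 200 trials time-locked to the switch and testing the deflection that follows against baseline noise.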